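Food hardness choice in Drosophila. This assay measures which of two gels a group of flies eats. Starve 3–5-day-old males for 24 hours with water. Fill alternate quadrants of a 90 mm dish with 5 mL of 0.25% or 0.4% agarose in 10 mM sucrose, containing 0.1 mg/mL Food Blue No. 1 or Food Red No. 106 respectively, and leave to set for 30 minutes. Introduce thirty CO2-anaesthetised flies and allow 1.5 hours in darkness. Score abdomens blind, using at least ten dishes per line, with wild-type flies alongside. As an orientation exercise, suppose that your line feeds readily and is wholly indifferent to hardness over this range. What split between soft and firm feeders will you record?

A fly indifferent to hardness meets equal areas of gel containing the same sucrose concentration, so any departure from an even split must come from another difference between the quadrants.

The obvious candidate is the dye, since blue always marks soft and red always marks firm. Darkness removes colour as a cue, leaving taste or unequal visibility in the abdomen. To produce a convincing false preference, one dye would have to alter feeding appreciably or go undetected in many fed flies. Both are conventional feeding markers, used here at a low 0.1 mg/mL, and hungry flies responding to 10 mM sucrose should take meals large enough to show either. Any bias is likely to be small, and swapping the dyes in half the dishes would cancel it.

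Diffusion between touching quadrants could also blur the labels. Over two hours, however, small dyes travel roughly 2–3 mm, which is little against a 45 mm radius. The mixing also runs both ways, so it would add a few purple abdomens without favouring either gel.

The expected record is therefore about 50:50 soft to firm, a preference index near zero. Indifferent flies may well sample both gels, so purple abdomens could be common. These should be counted as half to each side, with unfed flies excluded, leaving blue-only and red-only flies in roughly equal numbers.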